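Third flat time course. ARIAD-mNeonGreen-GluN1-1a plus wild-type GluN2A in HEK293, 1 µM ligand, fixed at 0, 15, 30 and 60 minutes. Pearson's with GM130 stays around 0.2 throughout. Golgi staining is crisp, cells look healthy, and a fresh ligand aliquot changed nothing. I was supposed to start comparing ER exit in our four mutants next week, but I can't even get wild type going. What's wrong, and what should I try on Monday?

My best bet is that GM130 colocalization is missing the export. In HEK293 cells, GluN1/GluN2A can reach the surface within an hour without visibly accumulating in the Golgi, perhaps because the exported pool is small, passes through quickly or bypasses it. This may not hold in every setup, so check it in yours.

On Monday, set up a surface readout at 0, 30, 60 and 120 minutes after ligand, plus no-ligand wells, extending to 4 hours, 6 hours and overnight if needed. Assuming the tag is extracellular, stain live cells with anti-mNeonGreen for 20 to 30 minutes at 4°C, then fix. Include ordinary tagged GluN1-1a plus GluN2A as a positive control. If surface signal rises by 60 minutes, release works, and you can compare your mutants by surface to total ratio at that time. To test the Golgi readout itself, swap in GluN3A, which should raise mean receptor intensity inside the GM130 mask relative to outside by 30 minutes.

The next suspect is too little GluN2A, since unassembled GluN1-1a stays in the ER even after disaggregation. Costain for GluN2A and try a 1:2 or 1:3 ratio of GluN1 to GluN2A DNA. Functional receptors are toxic to HEK cells, so for the longer runs, add 200 µM D-AP5 and 10 mM MgCl2 so you don't lose the cells that work.

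If the ordinary receptor reaches the surface but the ARIAD version doesn't, suspect release itself. Check that your ligand is D/D Solubilizer or an equivalent for these aggregation domains, since a fresh aliquot won't fix the wrong compound. Try 0.5, 2 and 5 µM, use less DNA, and sequence the plasmid, including the furin site. A proven ARIAD cargo, if you can borrow one, will separate a ligand problem from a construct problem.

If surface signal is still flat by Friday, start the four mutants in ordinary constructs and measure surface to total signal at 24 to 48 hours. That won't isolate ER exit, but it will show which deserve kinetics.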